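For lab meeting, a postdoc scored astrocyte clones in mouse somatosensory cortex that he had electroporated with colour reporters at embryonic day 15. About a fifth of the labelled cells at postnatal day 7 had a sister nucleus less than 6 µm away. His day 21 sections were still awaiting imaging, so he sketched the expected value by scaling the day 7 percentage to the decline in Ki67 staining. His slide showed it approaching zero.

That forecast is likely to be at least severalfold too low. He should pencil in about 20% again. Scaling by Ki67 assumes that sisters keep parting at their early pace, but they move less as the cortex matures, and some apparently remain side by side. Fewer pairs form, yet each lasts longer. Since the supporting evidence is limited, he should check each day 21 mouse using the same cutoff and 100 × paired cells / labelled astrocytes scored. Ki67 belongs on its own graph as the measure of proliferation.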